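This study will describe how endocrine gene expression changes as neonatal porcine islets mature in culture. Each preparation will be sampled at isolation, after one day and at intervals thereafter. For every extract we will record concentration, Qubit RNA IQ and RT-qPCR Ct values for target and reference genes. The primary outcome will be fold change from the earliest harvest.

Eligibility will depend on the electrophoretic RNA integrity number (RIN), measured before reverse transcription. IQ can remain acceptable in badly degraded RNA from these islets, and such extracts, on limited evidence, amplify late or fail, imitating low expression. Day 0 and day 1 material will therefore count as degraded unless testing clears it. IQ will not replace RIN unless it flags every bad sample in a local check that includes degraded RNA. We will compare only groups of adequate, similar integrity, excluding failed extracts and moving the baseline later if entire early harvests fail.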